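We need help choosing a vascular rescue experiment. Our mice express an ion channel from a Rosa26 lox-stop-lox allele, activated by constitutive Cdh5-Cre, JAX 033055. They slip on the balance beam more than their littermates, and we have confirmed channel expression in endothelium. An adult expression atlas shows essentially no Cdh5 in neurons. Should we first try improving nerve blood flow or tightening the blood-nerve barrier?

Cre excision is permanent, so adult Cdh5 expression cannot tell you which cells make your channel. This strain also recombines in nearly all dorsal root and nodose neurons, probably embryonically, although stellate sympathetic neurons escape. The slipping could therefore be neuronal.

Postpone both rescues. Because alleles may differ, count channel-positive cells among NeuN-positive sensory neurons in several untreated adults. Then repeat the beam test using the same allele with Tie2-Cre, which spares dorsal root ganglion neurons, confirming endothelial activity in both crosses. Slipping in both supports trying vascular rescue. Slipping only with Cdh5-Cre implicates neurons, though vessels may contribute.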